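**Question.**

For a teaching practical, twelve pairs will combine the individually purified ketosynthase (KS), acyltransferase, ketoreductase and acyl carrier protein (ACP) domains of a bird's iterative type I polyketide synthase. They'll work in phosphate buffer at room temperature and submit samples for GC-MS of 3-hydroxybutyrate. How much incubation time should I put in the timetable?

**Best answer.** Your timetable assumes that loose pieces recognise each other as they do when assembled, but recognition can depend on the assembly. Some HIV-neutralising antibodies are poorly captured by an isolated envelope subunit, possibly because they prefer the complete three-part structure.

Here the detached ACP can accept malonyl groups yet yield nothing with an active KS, probably because it needs tethering. Even overnight, your class could get blanks and blame the enzyme.

Pencil in three hours, but rehearse first with naturally free-standing *E. coli* holo-ACP and the bird carrier in parallel, both at 100 µM holo protein. Check their loading and KS priming by mass spectrometry, and hand out whichever gives product. If neither does, the KS fragment is also suspect, so try the whole enzyme.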